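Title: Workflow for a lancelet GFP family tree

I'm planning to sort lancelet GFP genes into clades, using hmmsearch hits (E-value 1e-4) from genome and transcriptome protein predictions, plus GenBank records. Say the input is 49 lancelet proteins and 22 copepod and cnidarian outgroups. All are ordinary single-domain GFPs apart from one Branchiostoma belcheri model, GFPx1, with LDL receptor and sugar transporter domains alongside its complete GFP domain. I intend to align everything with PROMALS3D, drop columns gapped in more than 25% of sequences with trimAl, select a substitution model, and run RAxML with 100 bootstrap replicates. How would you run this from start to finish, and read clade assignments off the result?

The signal being followed is the roughly 220 to 240 residues of each GFP domain. An hmmsearch threshold of 1e-4 should readily recover complete domains. Because one gene can arrive through a genome, a transcriptome and GenBank, redundant records should be collapsed with their accessions retained, taking care to preserve distinct paralogues.

GFPx1 could be an annotation error joining neighbouring genes, so its extra domains need following through the analysis. In the alignment, the LDL receptor and transporter residues have no counterparts in the other 70 proteins. They occupy columns that are about 99% gaps, far beyond the 25% cutoff, and trimAl removes them. RAxML therefore sees only the complete GFP domain. Distortion would require a substantial stretch of foreign sequence to displace real GFP residues in the alignment, which is unlikely and easily seen. Whether the fusion is real matters for describing the protein, but not for assigning its clade.

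The workflow can be run as planned. Align all 71 proteins in PROMALS3D and check that the chromophore tripeptide and barrel strands line up, including in GFPx1. Run trimAl with -gt 0.75, since that option specifies the minimum occupied fraction. This removes columns gapped in 18 or more sequences and should leave roughly 200 positions. Select the model on the trimmed alignment, or use PROTGAMMAAUTO, and run RAxML with -f a, -N 100 and recorded -p and -x seeds. Root the best tree on the cnidarian sequences and confirm that the lancelet proteins group together. Define clades as groups with roughly 70% bootstrap support or more, naming them from any previously classified GenBank members. Assign each protein, GFPx1 included, to the supported clade containing it, and leave those outside such clades unassigned. Weak support for the order of deep branches does not undermine membership of well-supported clades.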